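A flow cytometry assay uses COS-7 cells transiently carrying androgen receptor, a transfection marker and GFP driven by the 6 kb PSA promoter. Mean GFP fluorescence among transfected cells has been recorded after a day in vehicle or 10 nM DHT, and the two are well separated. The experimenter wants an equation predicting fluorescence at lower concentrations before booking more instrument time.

The GFP sits behind a natural PSA promoter, so fluorescence reflects that promoter's requirements as well as hormone binding.

Start with binding. At concentration c, occupancy is θ = c/(Kd + c). If induced fluorescence were proportional to θ, an illustrative Kd of 0.5 nM would leave 70% of the 10 nM response at 1 nM. Moreover, θ(10c)/θ(c) = 10(Kd + c)/(Kd + 10c), which never exceeds ten.

Bound receptor must still assemble on DNA and activate transcription. PSA can be nearly silent at 1 nM and strongly active at 10 nM, with baseline-subtracted signal climbing well over tenfold. No Kd reproduces that. Cooperation between sites is a possible but unproven cause.

Both midpoint and steepness must therefore be free:

fold = 1 + (maximum − 1) × c^n/(EC50^n + c^n).

Fit this to vehicle-normalized means at 0.1, 1, 2, 3, 5, 10, 30 and 100 nM. Fit a tandem-element GFP reporter separately, expecting a substantial response by 1 nM. Evidence across laboratories is inconsistent, so let these two curves establish whether your cells show the difference.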